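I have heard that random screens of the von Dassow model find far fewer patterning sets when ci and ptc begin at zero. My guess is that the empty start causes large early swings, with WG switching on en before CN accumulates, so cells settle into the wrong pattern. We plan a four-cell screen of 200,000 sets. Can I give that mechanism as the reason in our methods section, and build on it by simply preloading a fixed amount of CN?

You can state the effect, but offer the mechanism only as a possibility. In this model, the zero start misses most sets that can pattern, and a per-set steady-state start gives about six times as many successes. The rescued sets fail from zero because of their initial values. That early swings or premature en activation do the damage is unproven. The benefit could instead come from having CN located where en must remain off.

I would not substitute a fixed dose of CN. Whether fixed nonzero levels do as well as the solved ones is unsettled, so use the start that is known to work, rebuilding it for each of your sets.

1. Take EN and HH as zero and solve the steady-state equations for ci, CI, CN, ptc and PTC simultaneously.
2. Give these five values to all cells outside the en stripe, the wg cells among them. Within the stripe, all five begin at zero. These first two steps deserve the most care.
3. In every repeat, give one cell wg = 1, and give the next cell posteriorly en = 1 and EN = 1.
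4. Bring intracellular and extracellular WG to the steady state set by transport and decay for that wg pattern. This seems to be a small part of the benefit.
5. Begin all remaining species at zero.

Do not expect every promising set to succeed. Among those meeting the approximate bistability conditions on WG and CN, roughly four in ten pattern from this start, against fewer than one in ten from zeros.

For the methods section, you could write: "Because ci and ptc are expressed before en, their subnetwork was initialized outside the en stripe at its steady state for each parameter set. This recovers sets that fail from zero initial values, possibly by limiting early transients." That wording makes no claim that embryos reach the steady state. Use it, and run the screen with the full solve.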